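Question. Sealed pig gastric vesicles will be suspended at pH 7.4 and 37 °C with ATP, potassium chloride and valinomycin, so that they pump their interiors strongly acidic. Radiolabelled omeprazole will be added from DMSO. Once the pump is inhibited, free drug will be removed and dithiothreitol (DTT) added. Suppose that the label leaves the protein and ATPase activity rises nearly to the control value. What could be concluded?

Model answer. Reading a bond from its reversal draws on a known mechanism, so the conditions for that mechanism must be present. A compound denied its normal activation can form another product. Omeprazole that stays neutral, for example, can make cysteine adducts, probably through benzimidazole carbon 2, from which DTT recovers neither activity nor thiols.

The neutral bath resembles that case, but the drug does not remain in the bath. As a weak base, it collects in the acidic vesicles and is converted there to its sulfur-reactive form, just as at a secreting parietal cell. Disulfides are the expected product.

The ordinary interpretation therefore holds. Loss of label together with a real rise in activity supports inhibition through a disulfide between drug and pump cysteine, which DTT cleaves.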